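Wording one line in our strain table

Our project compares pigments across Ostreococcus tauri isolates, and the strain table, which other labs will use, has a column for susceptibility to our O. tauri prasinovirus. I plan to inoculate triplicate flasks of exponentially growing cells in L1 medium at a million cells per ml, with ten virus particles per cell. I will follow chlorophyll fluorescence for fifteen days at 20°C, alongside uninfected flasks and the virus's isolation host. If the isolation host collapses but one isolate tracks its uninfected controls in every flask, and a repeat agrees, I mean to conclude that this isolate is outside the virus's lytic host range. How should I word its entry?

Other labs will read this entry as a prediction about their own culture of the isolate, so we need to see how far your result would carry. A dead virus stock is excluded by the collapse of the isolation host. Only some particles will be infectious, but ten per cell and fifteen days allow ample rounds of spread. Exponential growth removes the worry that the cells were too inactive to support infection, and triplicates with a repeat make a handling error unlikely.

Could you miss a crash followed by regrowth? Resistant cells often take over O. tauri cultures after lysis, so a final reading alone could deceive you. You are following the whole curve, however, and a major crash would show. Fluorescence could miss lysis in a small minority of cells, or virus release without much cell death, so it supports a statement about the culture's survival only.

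So far we have assumed that survival in a flask predicts survival however the virus is applied. Would a lab that scores susceptibility by plaques get your answer? Its cells would be growing immobilised in soft agarose, and it would be looking for local clearing. Nothing in your design varies that, and repeating the flasks only confirms the flask result.

Reasoning can expose this gap but cannot tell us whether it matters for your alga. It took experiments to find that it does, though the evidence is still limited: a virus that leaves a liquid culture apparently untouched can clear the same strain in agarose, even when the liquid test was long and generously dosed. Disagreements mostly run in that direction, for reasons still unknown. They tend to involve less susceptible strains, so your collapsing isolation host offers no reassurance. Only a spot plate of this isolate would show whether it is one of them.

Word the entry "No lysis detected in liquid culture over fifteen days; not tested on plates, where lysis may still occur." Before calling the isolate resistant or outside the lytic host range, spot the lysate on it in soft agarose.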